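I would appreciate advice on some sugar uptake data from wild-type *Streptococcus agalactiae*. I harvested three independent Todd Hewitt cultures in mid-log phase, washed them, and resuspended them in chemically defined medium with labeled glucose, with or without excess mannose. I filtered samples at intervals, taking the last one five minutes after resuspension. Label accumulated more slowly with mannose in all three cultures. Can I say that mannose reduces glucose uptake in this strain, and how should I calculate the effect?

Counts like yours arise when cells already in the tube take up label, so they describe whatever population you put there. That population would be in doubt if it had been grown overnight in defined medium. In *S. agalactiae*, one to three such cultures can enrich mutants of the fatty acid synthesis repressor FabT, which calls for starting again from Todd Hewitt and checking the gene.

Your cells, however, grew in Todd Hewitt and spent five minutes in defined medium. Enrichment takes generations, and five minutes is a small fraction of one. You can use the standard analysis without any genotyping.

1. Subtract the counts retained by a cell-free filter.
2. Convert counts to glucose using the specific activity, and normalize to the amount of cells filtered.
3. Fit the initial linear part of each time course to obtain a rate.
4. For each culture, calculate percent inhibition as 100 × (1 − rate with mannose/rate without).

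Report the three values with their mean and uncertainty. If the difference is clear against that uncertainty, your conclusion stands for the concentrations you used.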